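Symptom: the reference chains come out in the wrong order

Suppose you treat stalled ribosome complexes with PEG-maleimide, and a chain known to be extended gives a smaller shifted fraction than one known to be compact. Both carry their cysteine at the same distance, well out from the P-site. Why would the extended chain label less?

Labelling outside the tunnel plateaus at a height particular to each construct. In extract-translated SecM, the gap can approach twofold in the compact chain's favour. The reason is unsettled: structure outside the ribosome might shield cysteines, or unreactive aggregates might dilute the signal.

Either way, the suggested fix, still awaiting formal comparison with single positions, is to probe every fifth residue from 45 to 20 from the P-site. Outside SecM, establish the plateaus and adjust that range. Assign greater compaction to the chain whose sustained fall from its own plateau begins further out.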